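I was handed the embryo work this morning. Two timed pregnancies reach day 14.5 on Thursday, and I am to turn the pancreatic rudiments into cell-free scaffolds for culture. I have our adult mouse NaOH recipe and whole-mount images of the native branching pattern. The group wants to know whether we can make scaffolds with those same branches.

My instinct is to dilute the alkali, but matrix this young can collapse even then, probably because the cells hold it up. I need to stabilize it first. Straight after dissection, before acetone or any lysis, I will crosslink for 5 minutes at room temperature in fresh 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7, then rinse. That should preserve lobules and basement membranes while allowing cell removal and reseeding. The evidence is qualitative, so I will check laminin continuity and cell clearance with and without EDC.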